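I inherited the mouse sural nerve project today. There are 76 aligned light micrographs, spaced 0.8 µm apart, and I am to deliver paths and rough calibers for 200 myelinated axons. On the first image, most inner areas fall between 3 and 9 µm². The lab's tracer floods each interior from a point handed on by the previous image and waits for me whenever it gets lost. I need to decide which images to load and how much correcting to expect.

I should start with size. Using d = 2√(area/π), I get about 2–3.4 µm, below the 4 µm mark where tracing becomes fragile. With so few pixels inside each axon, a little wandering or misalignment puts the seed in myelin.

That means I will load all 76. Halving the stack is tempting, but I would expect the failure rate per step to more than double, leaving about a third more corrections overall. Needing only rough calibers does not help, since every lost axon still needs rescuing.

I will keep grayscale, check for about ten pixels across each axon, and hand-circle those too small to fill. A short run will give me stops per axon per image, and my budget will be 200 × 76 × that rate.

The penalty for skipping is not well established across nerves. Before dropping anything, I would repeat that run at half and one-third sampling with the same representative axons and compare total stops. I also need time afterward to look for silent path jumps and sudden area changes.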